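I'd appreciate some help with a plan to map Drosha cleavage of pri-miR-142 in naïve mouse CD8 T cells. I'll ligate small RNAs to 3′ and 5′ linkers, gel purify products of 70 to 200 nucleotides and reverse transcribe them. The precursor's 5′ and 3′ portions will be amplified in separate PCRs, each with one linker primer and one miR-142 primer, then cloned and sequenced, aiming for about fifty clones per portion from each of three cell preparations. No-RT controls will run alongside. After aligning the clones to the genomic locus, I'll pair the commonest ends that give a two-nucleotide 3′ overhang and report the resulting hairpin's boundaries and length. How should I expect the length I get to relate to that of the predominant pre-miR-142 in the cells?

My first thought is that separate PCRs discard the link between the two ends, so I could assemble a hairpin that never existed. That deserves attention because miR-142 has alternative Drosha cleavage sites. However, Drosha's two cuts are coupled, normally leaving a two-nucleotide 3′ overhang, so each cleavage register produces a matching pair of ends. A predominant precursor should contribute a leading end to both collections, and your overhang rule rejects combinations from different registers. To mislead you, much of the pool would need independently varying ends, which is unlikely. Nearly tied registers could swap rank among fifty clones, but you would still be choosing a real precursor, typically about two nucleotides longer or shorter for a one-base-pair shift.

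Next I consider changes after cleavage. Trimming or uridylation can alter the 3′ end by a nucleotide or two. Alignment will reveal most untemplated additions, and trimming should show up as a mismatch between the two end distributions. These modifications would have to affect most molecules to change the predominant length, and nothing here suggests that.

I also check the size window, since the hairpin is only about 60 nucleotides long. You select after adding both linkers, so ordinary linkers put it at roughly 95 to 110 nucleotides, comfortably inside. Most ligated mature miRNA falls below the window, and any carried over from these arms would share its outer end with a Drosha product anyway.

I would expect your reconstructed length to match that of the predominant pre-miR-142, at roughly 60 nucleotides, with no systematic overestimate or underestimate and at most a nucleotide or two of uncertainty. I would go ahead, describe the pairing as inferred, and report the less common cleavage registers alongside the main one.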